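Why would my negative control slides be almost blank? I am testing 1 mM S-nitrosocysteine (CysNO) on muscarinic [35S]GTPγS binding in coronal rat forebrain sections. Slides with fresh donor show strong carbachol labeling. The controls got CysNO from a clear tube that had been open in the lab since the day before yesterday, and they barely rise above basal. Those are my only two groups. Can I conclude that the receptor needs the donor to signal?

No. Muscarinic receptors signal in these sections without added donor, and your control is probably inhibiting them. After a couple of days in air and room light, CysNO can shut down most receptor-stimulated binding. Breakdown products are the likely cause, although the culprit is unidentified. Fresh CysNO does enhance muscarinic responses, but your two groups cannot tell you by how much.

Repeat with adjacent sections given nothing, pH-matched vehicle, just-made CysNO or the old solution. Score each as 100 × (its agonist binding − its basal binding) / (untreated agonist binding − untreated basal binding).

Include adenosine A1 and lysophosphatidic acid responses. Fresh donor should largely spare the first and reduce the second. If the old tube knocks out all three, it is interfering nonspecifically and cannot be your control. Little is known about how fast this develops, so test any younger leftovers too.

For evidence of mechanism, reverse the fresh effect with 1 mM dithiothreitol during labeling, reproduce it with fresh S-nitrosoglutathione, and check that nitroprusside and 8-bromo-cGMP fail to imitate it.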